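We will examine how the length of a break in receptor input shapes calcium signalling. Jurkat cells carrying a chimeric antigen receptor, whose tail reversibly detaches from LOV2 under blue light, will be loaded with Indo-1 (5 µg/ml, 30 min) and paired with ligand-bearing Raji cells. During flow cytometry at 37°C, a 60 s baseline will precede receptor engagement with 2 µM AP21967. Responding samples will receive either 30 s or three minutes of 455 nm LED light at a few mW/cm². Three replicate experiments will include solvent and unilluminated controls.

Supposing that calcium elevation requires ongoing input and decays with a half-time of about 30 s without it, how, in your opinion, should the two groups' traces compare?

Blue light can injure cells, which could depress calcium independently of the receptor, so the dose is worth checking. A few mW/cm² for three minutes delivers roughly 0.5 to 1 J/cm², a mild exposure that is very unlikely to disable calcium signalling acutely. Indo-1 is excited in the ultraviolet and absorbs very little at 455 nm, so it should neither bleach nor sensitise the cells appreciably. The traces can be read as responses to interrupted input.

Both groups should rise alike after AP21967, with solvent controls staying flat and unilluminated samples remaining elevated. Light detaches the tail within seconds, starting the same decay in both groups. Thirty seconds is one half-time, whereas three minutes is six. Recovery will lag slightly as LOV2 returns to its dark state and recaptures the tail.

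The 30 s group should therefore dip to roughly half its elevation above baseline and then rebound. The three-minute group should fall essentially to baseline, retaining about 2% of its elevation, and stay there until darkness lets calcium climb again.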